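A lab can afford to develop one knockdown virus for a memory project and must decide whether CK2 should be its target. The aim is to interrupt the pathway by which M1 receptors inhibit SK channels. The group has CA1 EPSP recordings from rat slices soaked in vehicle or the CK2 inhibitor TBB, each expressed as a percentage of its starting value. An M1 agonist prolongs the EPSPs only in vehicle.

**What would most people try first?** They would target CK2, since TBB seemingly abolished the response.

**Why might that waste the virus?** CK2 inhibitors themselves slow EPSP decay, even with SK blocked. The agonist may still inhibit SK yet have little room to prolong EPSPs. Percentages hide this. Labs differ, so check raw baselines.

**What should decide the target?** Measure voltage-clamped tail currents at baseline, in agonist, then in 100 nM apamin. Calculate F = (I_agonist − I_apamin)/(I_baseline − I_apamin). Favor CK2 if TBB moves F toward 1 relative to vehicle.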